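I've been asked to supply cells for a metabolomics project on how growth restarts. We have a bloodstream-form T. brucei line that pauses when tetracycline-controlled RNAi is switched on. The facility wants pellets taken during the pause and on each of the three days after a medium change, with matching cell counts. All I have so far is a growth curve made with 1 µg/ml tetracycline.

Those later pellets could still be experiencing knockdown if I carry inducer over, so I shouldn't copy that large dose. I'll try doxycycline at 30, 100, 300, 1,000 and 3,000 pg/ml, with uninduced and routinely induced controls, and keep the lowest that arrests completely each time. Around 300 pg/ml is my first guess, though support beyond VSG knockdown is lacking. At that level even this potent inducer can wash away sufficiently for regrowth. Dropping tetracycline to about 2 ng/ml is tempting, but its reported variability could leave my batches unevenly arrested.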